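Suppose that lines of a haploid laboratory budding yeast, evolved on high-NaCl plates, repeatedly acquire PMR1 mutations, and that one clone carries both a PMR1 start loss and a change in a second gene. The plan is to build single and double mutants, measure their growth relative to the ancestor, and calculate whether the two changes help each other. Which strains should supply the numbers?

The usual approach represents the start loss with a deletion, which can reverse the sign of its effect. In haploid S288c on NaCl plates, evolved PMR1 start-loss and missense alleles give resistance, while deletion gives sensitivity.

Consider what generates the data. Selection enriches particular sequences on a particular medium. Recurrence therefore points to a benefit from those sequences there, and "null" is only an annotation added afterwards. If the start loss leaves some protein, or if deletion disturbs an adjacent gene, the two genotypes need not grow alike.

Now set the ancestor's growth to 1. The multiplicative interaction is ε = W(AB) − W(A) × W(B), where W is relative growth and A is the PMR1 change. Substituting a deletion alters both terms containing A, so ε describes a pair that selection never produced.

It follows that you should rebuild the exact changes at their native loci in the ancestor, singly and together, with matched markers. Measure them on the selecting plates beside the ancestor, evolved clone and deletion, and calculate ε from the rebuilt strains.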